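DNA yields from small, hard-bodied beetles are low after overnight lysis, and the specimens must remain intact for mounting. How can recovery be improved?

The likeliest problem is that buffer isn't reaching the tissue through the cuticle. I would try these changes in order:

1. Open a route in. Pierce the membrane behind a hind coxa with a minuten pin, or gently loosen the joint between prothorax and mesothorax. Neither should show after mounting.
2. Improve digestion. Evaporate residual ethanol, then submerge each beetle in 180 µl ATL or equivalent with 20 µl proteinase K (20 mg/ml). Incubate at 56 °C with gentle shaking for 24 to 48 hours, adding fresh enzyme after the first night. Check pale specimens for clearing.
3. Reduce purification losses. Use a low-volume silica column with carrier RNA, or magnetic beads. Elute in 20 to 30 µl of warm buffer for five minutes, passing column eluates through twice.

Compare pierced and unpierced beetles using a few expendable specimens, including a freshly killed one. If only fresh material yields well, suspect degradation during trapping or storage and switch to overlapping amplicons of 150 to 300 bp. Judge success by PCR, since tiny beetles often amplify from barely measurable extracts. If piercing is prohibited, rely on longer digestion and smaller elutions.

Afterwards, rinse the beetles in water and then ethanol to prevent detergent deposits, and mount them while they are still flexible.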